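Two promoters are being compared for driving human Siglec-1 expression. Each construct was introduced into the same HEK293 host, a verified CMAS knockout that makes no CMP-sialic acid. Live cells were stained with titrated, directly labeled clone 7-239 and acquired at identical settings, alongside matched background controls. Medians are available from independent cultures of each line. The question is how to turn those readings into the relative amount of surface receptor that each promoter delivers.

Most people would subtract background and divide one median by the other, and following the signal back to its source shows that this is correct here.

A cell's fluorescence can be written as F = B + k × N × f × a. Here B is background, k is the signal per labeled receptor, N is the number of surface receptors, a is the fraction accessible to the antibody, and f is the fraction of accessible receptors that become labeled. For the two lines, this gives

(F₁ − B₁)/(F₂ − B₂) = (k₁/k₂) × (f₁/f₂) × (a₁/a₂) × (N₁/N₂).

The same conjugate and settings make k equal. The same staining conditions, with antibody in excess, make f equal.

That leaves a. On sialylated cells, Siglec-1 binds neighboring sialic acids, which can reduce access for 7-239 even though it binds at nanomolar concentrations. If sialylation differs between samples, as it does before and after neuraminidase, a does not cancel, and the less sensitive clone 7D2 is the better measure of N. This host, however, makes no CMP-sialic acid, the donor that sialyltransferases require. Neither line has sialylated glycans of its own to mask the receptor, so a cancels too, leaving

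N₁/N₂ = (F₁ − B₁)/(F₂ − B₂).

To apply this, gate live single cells identically in both lines and check that the signals are above background and within the detector's linear range. Subtract each line's control median from its stained median. Divide the first corrected value by the second for each independent pair of cultures, and report the geometric mean of those ratios with its uncertainty. The existing 7-239 data answer the question without an enzyme treatment or another antibody.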